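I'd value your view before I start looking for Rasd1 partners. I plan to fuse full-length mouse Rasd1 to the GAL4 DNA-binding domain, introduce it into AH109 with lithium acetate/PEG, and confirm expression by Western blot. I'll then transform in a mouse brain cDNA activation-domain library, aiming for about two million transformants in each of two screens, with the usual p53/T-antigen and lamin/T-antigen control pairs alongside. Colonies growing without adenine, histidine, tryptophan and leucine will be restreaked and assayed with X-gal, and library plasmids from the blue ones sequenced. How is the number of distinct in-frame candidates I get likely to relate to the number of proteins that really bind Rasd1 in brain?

Two-hybrid scores anything that brings an activation domain to the reporters in a yeast nucleus. Could Rasd1 activate them alone? That's unlikely for a small GTPase under combined adenine and histidine selection, and activation that strong would announce itself as growth of nearly every transformant. The routine bait-plus-empty-vector plate settles it.

So expect a shortlist that only partly overlaps the real partners. You'll miss rare clones and proteins needing membranes, mammalian modifications or a third subunit, while picking up some sticky preys and proteins that never meet Rasd1 in brain. Your count could fall on either side of the true number, but the candidates that survive retesting and co-immunoprecipitation will probably be a small subset of it.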